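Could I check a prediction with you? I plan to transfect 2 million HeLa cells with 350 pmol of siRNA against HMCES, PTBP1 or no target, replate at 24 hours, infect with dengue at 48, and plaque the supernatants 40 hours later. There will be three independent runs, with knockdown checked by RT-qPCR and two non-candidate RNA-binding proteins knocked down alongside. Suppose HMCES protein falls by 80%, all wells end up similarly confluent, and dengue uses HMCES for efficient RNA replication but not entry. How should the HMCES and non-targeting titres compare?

I'll start with the timing. Infection begins 48 hours after transfection and ends at 88, within the period when siRNA knockdown usually holds in HeLa cells. Dengue should enter both populations equally, but cells with a fifth of their normal HMCES should make viral RNA more slowly and have fewer genomes to package. Forty hours allows roughly one or two rounds of infection, and the supernatant accumulates virus over many hours, so slower replication should show up in the titre.

I do wonder whether knockdown could lower yield simply by making the cells unwell. To produce a severalfold drop that way, I'd expect substantial cell loss or metabolic impairment, which would usually show as poorer growth after replating. Similar confluence argues against that. The non-targeting siRNA controls for transfection stress, and normal titres from the two non-candidate knockdowns would make a general effect less likely still.

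Could the remaining 20% of HMCES be enough? It would have to be present in roughly fivefold excess over the virus's needs to hide the effect entirely, and nothing here suggests that. I think the residual protein is more likely to make the reduction partial.

So I expect the HMCES knockdown to give fewer plaque-forming units per millilitre than the non-targeting control. My rough guess is a drop of a few fold, although 80% less protein need not mean 80% less virus. Normal entry won't rescue the yield, because infectious output depends on the RNA replication that follows.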